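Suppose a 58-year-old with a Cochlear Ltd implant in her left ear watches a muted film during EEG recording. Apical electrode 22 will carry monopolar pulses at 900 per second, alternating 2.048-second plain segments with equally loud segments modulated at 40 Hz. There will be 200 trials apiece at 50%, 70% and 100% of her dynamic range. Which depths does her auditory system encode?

These recordings arise from three sources besides noise: a cortical change response when modulation begins, a steady-state response following each cycle, and electrical artifact from the implant.

**1. Would a change response at 100% alone settle the matter?**

No. In adults tested this way, it is usually undetectable at 25–75%, while roughly four in five have a steady-state response at 50–75%. Used alone, it understates encoding.

**2. How should her trials be scored?**

Sample at 262.144 kHz, using the right mastoid against Cz. Interpolate linearly from 100 µs before to 900 µs after each pulse onset, and drop the 5% of trials with the greatest peak-to-peak amplitude. Apply Hotelling's T² at 0.05 separately to the modulated segments' complex 40-Hz Fourier coefficients and to the onset waveform, low-passed at 14 Hz.

**3. When does a significant 40-Hz result count?**

It counts once artifact is excluded, since cleaning sometimes fails. Collect 300 full-depth epochs of 1.024 seconds at each of 34, 37, 40 and 43 Hz. Divide the slope of unwrapped phase lag, in degrees per hertz, by 360 to obtain seconds. Near zero indicates artifact. If she shows 30–50 ms, count her significant depths as encoded.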